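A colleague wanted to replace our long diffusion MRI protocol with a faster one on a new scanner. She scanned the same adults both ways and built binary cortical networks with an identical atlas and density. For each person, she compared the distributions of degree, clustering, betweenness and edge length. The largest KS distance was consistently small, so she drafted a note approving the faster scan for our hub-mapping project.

Taking the largest KS distance is the customary comparison, but it mainly rewards preserved short-range structure. When edges are replaced by others of similar length, short replacements disturb clustering and raise the score most. Long replacements register less while displacing hubs more. Her fast scan could thus misroute long tracts and still pass.

Before approval, she should treat each person's long-protocol network as the reference and calculate the fraction of its edges retained under 30 mm, between 30 and 90 mm, and over 90 mm. She should also report the fraction of fast-scan edges missing from the reference in each band, plus the rank correlation of regional degrees. Pairs of different people provide a minimum benchmark, which scans of the same person should beat.

The effect's size is unknown for these scanners. She can gauge it by rewiring a reference with length-matched replacements, shortest-first, longest-first and randomly, averaging the KS components and degree correlation over about 30 runs. Approval should depend on long edges and hub ranks surviving.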